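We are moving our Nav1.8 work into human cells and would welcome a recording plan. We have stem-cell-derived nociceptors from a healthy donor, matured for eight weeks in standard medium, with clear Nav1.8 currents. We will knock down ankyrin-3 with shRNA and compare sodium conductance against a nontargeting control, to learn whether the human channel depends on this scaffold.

Your neurons have received no sensitizing stimulus. In rodent cells, losing ankyrin-3 measurably lowers conductance after sensitization but not at rest, so you could wrongly conclude that humans differ.

Once knockdown is established, apply 250 µM 8-Br-cAMP for 30 minutes at 37°C to both groups and record immediately. Confirm that this raises conductance in nontargeting controls, then compare the stimulated groups. Without that rise, a negative result is uninterpretable. The rodent evidence is limited and may not transfer, so pilot resting and stimulated human cells side by side.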